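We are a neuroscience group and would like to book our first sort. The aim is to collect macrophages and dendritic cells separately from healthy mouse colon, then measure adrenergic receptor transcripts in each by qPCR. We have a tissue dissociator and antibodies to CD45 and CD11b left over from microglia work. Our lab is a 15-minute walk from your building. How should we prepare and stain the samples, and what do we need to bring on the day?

Bring a freshly digested, stained suspension on ice, and we'll sort into lysis buffer. The walk is fine, but CD45 and CD11b alone can't separate these cells. Add CD64, CD11c, MHCII, Ly6C, CD14, CD26, Fc block and DAPI, plus CD3, CD19 and Siglec-F in one exclusion colour. Send us your fluorochromes before ordering, and book a two-hour pilot.

1. Allow three hours for preparation. Remove fat, open and rinse each colon. Peel off the muscularis if you want it separately, as its nerve-associated macrophages are especially rich in Adrb2.
2. Shake twice for 15 minutes at 37°C in calcium/magnesium-free HBSS with 2 mM EDTA to remove epithelium, then rinse well.
3. Mince and shake for 30 to 40 minutes at 37°C in RPMI with 10% serum, 1 mg/ml collagenase VIII and 50 µg/ml DNase I. Your dissociator with its lamina propria kit is a good alternative, but skip brain enzymes, which can strip markers.
4. Filter at 70 µm, wash, block for ten minutes and stain for 30 minutes on ice. Don't fix.
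5. Wash and resuspend at 5 to 10 million cells/ml in PBS with 2% serum and 1 mM EDTA. We'll refilter and add DAPI here.

Bring unstained cells, single-colour controls, controls omitting CD64, CD11c, CD14 and CD26 in turn, spare buffer and any biosafety paperwork. You'll also need labelled RNase-free tubes containing 350 µl RLT Plus with beta-mercaptoethanol, and dry ice for the return trip.

Using a 100 µm nozzle, we'll take live CD45+ singlets negative for the exclusion markers, collecting macrophages as CD64+ CD11b+ MHCII+ Ly6C− and DCs as CD64− Ly6C− CD11c+ MHCII-high CD26+. CD26 matters because the colon has CD14+ CD26− macrophages that lack CD64 and would otherwise add their transcripts to your DC sample. Their lineage isn't fully settled, so we'll keep them out of both tubes. We won't exclude on CD14 alone, since some colonic DCs carry it too. Expect tens of thousands of macrophages per colon but perhaps only a few thousand DCs, so pool two or three mice per replicate if the pilot runs short.

Use a micro-scale RNA kit with DNase and include no-RT controls, because several adrenergic receptor genes, including Adrb2, lack introns. Check separation by measuring Mertk and Zbtb46 too.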